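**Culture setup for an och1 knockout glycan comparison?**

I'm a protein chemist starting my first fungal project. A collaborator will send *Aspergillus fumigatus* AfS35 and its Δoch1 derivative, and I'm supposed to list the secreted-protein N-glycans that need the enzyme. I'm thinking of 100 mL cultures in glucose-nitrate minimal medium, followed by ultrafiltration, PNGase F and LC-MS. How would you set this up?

Grow both strains in Sabouraud broth as well. AfS35 shows its Och1-dependent glycans there, but not in Aspergillus minimal medium, so your current design would give you an empty list for a working enzyme.

Use 5 g pancreatic casein digest, 5 g peptone and 40 g glucose per litre (pH 5.6), and harvest both media after three days at 37 °C. Digest equal quantities of secreted protein. Rich broth brings background, so send an uninoculated portion through the same filters and digestion.

Ask your collaborator for the mutant with och1 restored under the constitutive *gpdA* promoter, too. This positive control should give bigger Och1 peaks than the parent. It makes at least some even in minimal medium, so the native gene is probably expressed less there. Anything unique to that strain shows only what the enzyme can do when strongly expressed.

Then filter your LC-MS features within each medium. Put a glycan on your list if the parent and restored strain have it while the knockout and blank don't.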